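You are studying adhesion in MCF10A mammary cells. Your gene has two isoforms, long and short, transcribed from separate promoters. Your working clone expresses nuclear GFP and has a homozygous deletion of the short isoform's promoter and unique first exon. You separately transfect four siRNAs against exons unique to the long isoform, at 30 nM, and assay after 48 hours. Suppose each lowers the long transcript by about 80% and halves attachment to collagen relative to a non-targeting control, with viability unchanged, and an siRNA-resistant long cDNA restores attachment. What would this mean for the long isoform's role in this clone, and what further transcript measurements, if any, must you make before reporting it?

Your measurements are a fall in one transcript and a fall in attached cells, and the claim you want is that the first causes the second. An off-target effect is the obvious way for those to come apart, especially at 30 nM. However, four separate sequences are unlikely to share the same accidental target, and the resistant cDNA restores attachment with the siRNA still present. Unchanged viability makes cell death a poor explanation too.

Ordinarily I would next ask whether the short isoform had moved, since an isoform-specific knockdown can alter its sibling indirectly. Here its promoter and unique first exon are gone from both alleles, so there is no normal short transcript to rise or fall. The long promoter cannot regenerate it by splicing, because that first exon is missing. A cryptic transcript from the shared exons is conceivable, but nothing you describe points to one, and finding one would not undo the rescue.

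The 80% figure is a population average, so it could reflect partial depletion everywhere or near-complete depletion in most cells. That prevents you from calling the remaining attachment independent of the long isoform, but leaves the direction of the effect secure. Nuclear GFP and any peculiarities acquired during cloning are shared with the control, so they cannot by themselves produce the difference.

The deletion does define the scope of your claim. You have depleted the long isoform in cells already lacking the short one, which might cover for it in parental MCF10A. Your question concerns this clone, however, and the experiment answers it directly.

You can report with high confidence that the long isoform is needed for full attachment to collagen in this MCF10A clone lacking the short isoform. No further transcript measurements are required.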